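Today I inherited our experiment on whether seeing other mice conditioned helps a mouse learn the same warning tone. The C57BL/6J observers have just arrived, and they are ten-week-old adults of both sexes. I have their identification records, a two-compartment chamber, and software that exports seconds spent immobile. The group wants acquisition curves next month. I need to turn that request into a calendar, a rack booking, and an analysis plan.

The rack booking deserves the most thought. Single cages seem attractive because a mouse deprived of company might attend more to a demonstrator. However, isolating this strain from just a day before observation weakens its later fear acquisition. Watching can roughly double late-trial freezing relative to naive mice, and I could lose part of that gain. I will keep familiar cagemates together both beforehand and between sessions.

That gives me the following calendar.

1. I will settle compatible same-sex groups of about four for three weeks, with demonstrators housed elsewhere. A pilot will identify a shock level that keeps freezing below ceiling.
2. With 24 hours to go, I will give each intact group a clean cage.
3. For priming, each observer will spend five minutes in the chamber and receive one unsignaled shock at 0.5 mA for two seconds.
4. It will then watch two demonstrators undergo ten pairings at 120-second intervals, each a 30-second tone ending in shock. I will leave its cagemates outside the room, because overheard distress calls can support learning.
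5. It will go home to its group overnight and observe again the next day.
6. After only about 15 minutes alone in a clean holding cage, it will receive five tones alone and five pairings.

I will divide immobile time by scored time and multiply by 100, scoring all 30 seconds of tone-only trials and the first 28 seconds of pairings. Trials 1–6 measure socially acquired fear, since no paired shock has yet arrived. Trials 7–10 give my acquisition curve.

My controls need the same housing and priming, with demonstrators that only hear tones. An unpaired group will gauge nonassociative freezing.

I am extrapolating from scant evidence in younger mice living in mixed cages. If we need to establish the cost of isolation in our adults, I will vary housing and observation independently and test their interaction.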